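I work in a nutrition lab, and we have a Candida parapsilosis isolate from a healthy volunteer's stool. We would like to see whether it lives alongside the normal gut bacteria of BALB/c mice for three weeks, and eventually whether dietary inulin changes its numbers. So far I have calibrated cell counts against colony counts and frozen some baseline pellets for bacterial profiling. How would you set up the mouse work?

Begin by finding out whether your mice retain this isolate on plain water. The customary antibiotic pretreatment would disrupt the bacteria that ferment inulin.

The guide I would borrow is Candida glabrata in C57BL/6J mice, where one gavage can give three weeks of cecal carriage near 10³ CFU/g. Even that rests on one facility. Untreated mice elsewhere can clear comparable doses in 2–6 days, and the disagreement is unexplained. With another species and mouse strain, treat the dose below as a starting point and be ready for clearance.

1. Acclimate several filter-top cages of females, to be dosed at eight weeks old. Supply standard chow and plain water from arrival, with no antibiotics or immunosuppressants.
2. Give 10⁸ cells in one gavage on day 0. House controls separately and give them only buffered saline.
3. Take pellets from every mouse on days 1, 3, 7, 10, 14, 17 and 21, and harvest the cecum on the last day. The first positives may only represent transit.
4. Weigh and homogenize each sample, then plate it on chromogenic Candida agar, always including undiluted suspension.
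5. Obtain CFU/g by multiplying colonies, dilution factor and homogenate volume, then dividing by the product of plated volume and mass in grams. For 40 mg in 0.4 mL with 0.1 mL plated, one colony sets a limit of 100 CFU/g. Add plates if colonies are scarce. An assay designed around 10⁵ CFU/g could miss low carriage entirely.
6. Record the proportion of positive mice together with log CFU/g.

Go forward if counts level off, most mice are still positive on day 21 and controls grow no Candida. Otherwise, verify inoculum viability and assay sensitivity. If both are sound, your mice probably do clear it. Reserve ampicillin, at 1 mg/mL in the water, for that outcome or for work needing high burdens, knowing that the bacterial community will change. The inulin diet will also need its own pilot.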